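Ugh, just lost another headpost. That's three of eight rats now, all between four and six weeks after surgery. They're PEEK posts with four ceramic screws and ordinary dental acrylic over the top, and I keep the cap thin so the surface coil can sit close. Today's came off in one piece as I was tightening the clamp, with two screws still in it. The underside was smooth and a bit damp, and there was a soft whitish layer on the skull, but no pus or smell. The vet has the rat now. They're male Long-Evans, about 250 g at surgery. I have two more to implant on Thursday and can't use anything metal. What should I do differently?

My best bet is that the acrylic never sealed to the skull, so on Thursday I'd put an adhesive cement underneath it. Ordinary acrylic doesn't bond to bone, and that smooth, damp underside and white layer suggest fibrous tissue grew into the gap, leaving the screws to carry everything.

Skull growth probably contributes, since 250 g males are still growing fast. Next comes clamp leverage flexing a thin cap. Low-grade infection is less likely, but ask the vet to culture the layer and check for soft or pitted bone.

For the surgery, remove all periosteum under the footprint, lightly score the bone, stop every bleed and get it properly dry. Etch and apply C&B Metabond or Super-Bond as directed, covering the whole footprint before adding acrylic. Use six to eight ceramic screws if they fit, spread widely across the bone plates. Drill undersized holes slowly with saline cooling, and replace any screw that spins. Roughen and groove the PEEK base, because cement grips it poorly. Keep the cap thin under the coil, but cover the screw heads and build it up around the post. Don't cement over muscle, and fit the skin snugly to a smooth edge.

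If you can, use older males of about 350 to 400 g, whose skull growth has slowed. If you can't get the cement by Thursday, a light-cured dental bonding agent with flowable composite is a good substitute. With neither available, I'd postpone. Scan a cured blob of any new material first to check for artifacts.

Allow two weeks before head fixation, and adjust the clamp so that it closes without twisting or lifting the post. Try it on a dummy cap, since any shift as you tighten is load the skull would take.

Check the remaining five today for rocking, moisture or gaps at the margin, and look at recent T2 images for a bright line beneath the cap. Any suspect rat should see the vet before being clamped again.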